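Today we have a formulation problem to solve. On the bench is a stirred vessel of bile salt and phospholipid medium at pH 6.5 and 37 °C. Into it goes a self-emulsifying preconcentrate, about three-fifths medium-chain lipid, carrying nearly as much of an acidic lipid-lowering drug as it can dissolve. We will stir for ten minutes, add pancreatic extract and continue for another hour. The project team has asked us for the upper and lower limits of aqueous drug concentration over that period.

Most of you would begin by sampling at the end of the hour. You might call that the maximum because digestion has released the drug, or the minimum because the drug has had longest to precipitate. Either reading can be wrong.

Think about what the centrifuge does. Before digestion, the droplets are too fine to separate, so their drug stays in the supernatant and counts as aqueous. That can be your maximum. Now add enzyme. Within minutes, much of the drug can enter a dense oil and some precipitate, perhaps because digestion products briefly overwhelm the medium, although that explanation is unconfirmed. Later, part of it comes back. By the hour, the trough may be nearly invisible.

So remember two moments: just before the enzyme, and about five minutes after it.

If you can, first run a pilot with your real loading and enzyme activity. Sample during dispersion and at 5, 10, 15, 30 and 60 minutes of digestion, and earlier if the exact minimum matters. Let that set your low time point, because the evidence comes from just one acid and its salts.

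In the main run, take your two samples and inhibit lipase immediately. Set some of each aside, then spin the rest identically, say at 9,800 g for 15 minutes at 37 °C. Draw off the supernatant without touching the oil above the pellet. Assay the spun and unspun portions, correct for enzyme and titrant dilution, and take 100 times aqueous concentration over total concentration. To compare different loadings, use the absolute concentrations.

Finally, check that the first value is near the total and the second is far lower. Otherwise, revisit the time course. Be especially careful with lipophilic salts loaded at roughly 10% by weight or more, which can oil out before digestion begins. Long-chain lipids and fed media also need their own timing check.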